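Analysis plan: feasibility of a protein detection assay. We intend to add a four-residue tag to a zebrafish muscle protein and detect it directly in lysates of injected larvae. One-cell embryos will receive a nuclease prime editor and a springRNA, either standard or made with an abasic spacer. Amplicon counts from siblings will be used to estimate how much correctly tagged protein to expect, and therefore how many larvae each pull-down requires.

Correctly tagged protein depends on the share of all gene copies carrying the exact insert. Our input will therefore be yield, Y, calculated as exact reads over total reads and averaged across about ten individually sequenced embryos per guide. If a pull-down needs N fully tagged larvae, our first estimate will be N/Y injected larvae, assuming muscle is edited like the rest of the animal.

The exact share of edited reads will be reported but excluded from this calculation. A spacer can inflate that share by suppressing scaffold-containing alleles, which in embryos are not detectably replaced by exact ones. We will thus assume equal pool sizes for the two springRNAs unless their measured yields differ.

To reduce the pool, we will add a pegRNA carrying roughly 13 nt of homology, the change most likely to raise Y severalfold. Ribonucleoprotein will be tried first because the insert is 12 bp. Support for the arm comes mainly from shorter inserts at few loci, so the decision to proceed will await our own yields.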